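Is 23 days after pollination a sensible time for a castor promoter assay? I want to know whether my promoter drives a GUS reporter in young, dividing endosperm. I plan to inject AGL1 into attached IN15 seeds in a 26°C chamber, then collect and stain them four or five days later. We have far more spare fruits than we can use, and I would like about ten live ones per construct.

Inject at 23 days, because your question requires that young tissue. Abortion ruins longer experiments, since nearly all seeds injected at 20–30 days are lost within 20 days. You will harvest within five, when about half are still alive, and you have fruits to spare. Ten live fruits therefore take about twenty injections, with extras because some survivors may not express. Include an empty vector to reveal background staining and a constitutive reporter to confirm that delivery and expression work at this age. Stain the living seeds, and keep your schedule.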